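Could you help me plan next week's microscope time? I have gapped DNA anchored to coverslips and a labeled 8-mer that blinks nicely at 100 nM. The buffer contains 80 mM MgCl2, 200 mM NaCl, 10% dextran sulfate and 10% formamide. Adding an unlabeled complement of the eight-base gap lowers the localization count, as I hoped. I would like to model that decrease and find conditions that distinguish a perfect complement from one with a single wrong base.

Spend most of the session finding out how long the probe stays bound with competitor present. A model in which the competitor only takes vacant gaps holds that time constant. Under your conditions, it may fall markedly even though you designed no toehold.

Begin with two series, one perfectly matched and one singly mismatched, each at 0, 100, 300 and 600 nM. The wrong base should suppress binding too, but far less. Add a faster acquisition at the highest concentration, and end each series without competitor to see whether sites have disappeared.

Next, fit each condition's dwell distribution independently. You will often need two exponentials, with lifetimes τ₁ and τ₂ and populations a₁ and a₂. Their mean is τ = (a₁τ₁ + a₂τ₂)/(a₁ + a₂).

Then graph 1/τ against competitor concentration C. Try the line 1/τ = 1/τ₀ + kC, whose intercept is the probe's unperturbed off-rate. Obtain k from your data, because slow exchange rates for long duplexes are a poor guide. Do not force a line through curved data.

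Count events per molecule per unit time separately. Your faster movie will help show whether some apparent blocking is really brief events going undetected. Model localizations as proportional to frequency multiplied by dwell, allowing both to vary.

Finally, select the concentration that best separates the two competitors by localizations per molecule. For your probe, 300 nM is a sensible first choice. Drop sparsely sampled molecules and confirm the distinction on known targets. To call a base later, run all four variants and take the strongest suppressor as the match.

Experience elsewhere is mixed, so treat shortening as a prediction to test, and return to simple blocking if your dwells hold steady. A decline would not prove invasion, since preventing unresolved probe rebinding could look similar.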